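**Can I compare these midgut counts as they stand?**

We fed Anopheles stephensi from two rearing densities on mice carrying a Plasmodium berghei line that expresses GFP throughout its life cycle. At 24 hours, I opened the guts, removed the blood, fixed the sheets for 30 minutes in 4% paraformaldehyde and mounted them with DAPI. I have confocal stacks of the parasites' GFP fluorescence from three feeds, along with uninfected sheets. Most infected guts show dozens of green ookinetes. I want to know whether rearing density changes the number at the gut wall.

**Best answer**

Yes, this is a standard preparation for your question. Fixed sheets can mislead when detection relies on an antibody that no longer binds after fixation. The anti-Pfs25 clone 32F71, for example, apparently misses paraformaldehyde-fixed P. falciparum ookinetes, making infected guts look empty. You are imaging the parasites' own GFP, so no antibody binding is involved. GFP fluorescence generally survives a short paraformaldehyde fixation, as your visible ookinetes confirm. You have no reason to change preparations.

Code the files so that you score them without knowing the group. Use the uninfected sheets to set a background threshold, and apply it throughout. Work through each stack, counting a parasite once even when it spans several planes, and exclude torn or incomplete sheets by the same rule in both groups.

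Compare counts per gut using a negative binomial model with rearing density and feed as factors, keeping the zeros. Report the ratio between densities with its confidence interval, and describe the outcome as GFP-positive ookinetes at the gut wall at 24 hours.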